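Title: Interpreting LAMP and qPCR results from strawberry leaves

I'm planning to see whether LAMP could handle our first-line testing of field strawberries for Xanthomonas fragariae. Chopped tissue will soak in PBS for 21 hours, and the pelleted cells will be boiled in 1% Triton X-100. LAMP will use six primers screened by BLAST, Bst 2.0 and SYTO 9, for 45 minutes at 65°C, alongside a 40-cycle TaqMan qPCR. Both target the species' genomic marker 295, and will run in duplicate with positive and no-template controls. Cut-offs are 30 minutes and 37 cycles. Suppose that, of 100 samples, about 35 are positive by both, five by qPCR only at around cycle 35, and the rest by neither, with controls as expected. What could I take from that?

The five disagreements all lie near the qPCR limit, where cycle 35 typically represents a few to a few tens of copies per reaction. LAMP commonly becomes slow or erratic at that level, so a modest difference in detection limit would produce this pattern.

The preparation could contribute. Soaking chopped strawberry releases tannins and polysaccharides, which clean controls would not reveal. However, pelleting discards most soluble material, and a typical 1–2 μl of lysate leaves roughly 0.1% Triton or less, which both polymerases tolerate. PBS carryover is small, and SYTO 9 is benign at usual concentrations. Substantial LAMP inhibition should also cause misses among stronger qPCR positives, and none appear. The long soak may change bacterial numbers, but both assays receive the same extract, so their comparison remains fair.

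Another possibility is that related xanthomonads or other leaf organisms, perhaps multiplying during the soak, supply a cross-reacting sequence. Agreement on a shared marker cannot wholly exclude this. Yet such an organism would have to match both the six screened LAMP primers and the TaqMan primers and probe, and be common enough to explain an appreciable share of 35 positives. That is unlikely for a species-specific marker. The absence of LAMP-only positives also argues against nonspecific LAMP amplification.

The reasonable reading is that LAMP works well on these extracts and is slightly less sensitive than qPCR. Overall agreement is 95%. LAMP detects 35 of 40 qPCR positives, or 87.5% (95% interval roughly 73–96%), and agrees on all 60 negatives (roughly 94–100%). The five misses are most likely samples with very little target. This supports LAMP for first-line testing, with qPCR retained for negatives where light infection matters, such as symptomless planting stock or plants that remain suspect.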